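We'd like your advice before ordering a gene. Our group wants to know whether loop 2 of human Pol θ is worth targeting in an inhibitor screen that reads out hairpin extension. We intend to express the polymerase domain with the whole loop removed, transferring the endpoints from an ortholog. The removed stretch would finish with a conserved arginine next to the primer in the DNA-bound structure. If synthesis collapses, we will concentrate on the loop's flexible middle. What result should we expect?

Synthesis may well collapse, but that would not justify targeting the middle. In the Lates calcarifer Pol θ polymerase domain, a deletion like yours severely impairs hairpin extension because it removes one boundary arginine. Restoring that residue alone returns activity to about wild type. The same may hold for the human enzyme, but you need to check.

Order three deletion genes: your planned one, a version that keeps just the arginine, and an interior deletion sparing both hinges. Titrate the proteins against wild type on your screening hairpin. Binding measurements cannot replace this comparison, because an impaired enzyme can bind normally, and changing substrate leaves body and contact missing together. An arginine-to-alanine mutant with the loop intact can confirm the side chain's importance.

Partial rescue would mean that both regions may contribute. With no rescue, check folding and try a smaller interior deletion. Full rescue would assign the defect to the boundary, while leaving the body's role in end joining and lesion bypass open.

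Commit this screen to the middle only if hinge-sparing deletions and point mutations there both impair a folded enzyme.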